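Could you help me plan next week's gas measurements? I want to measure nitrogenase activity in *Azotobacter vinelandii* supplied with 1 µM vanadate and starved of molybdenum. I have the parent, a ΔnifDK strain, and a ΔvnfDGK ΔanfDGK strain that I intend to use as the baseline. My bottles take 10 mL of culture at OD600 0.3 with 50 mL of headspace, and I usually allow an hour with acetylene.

Subtracting that baseline could erase your whole signal. The double mutant can equal its parent in ethylene output and ethane fraction, about 0.6%. It accumulates NifDK, which may carry the vanadium cofactor, although that remains unproven. Ethane therefore cannot identify the protein.

1. Use cell-free bottles as your baseline. Treat all three strains as active, and add Mo-replete controls.
2. Scavenge the medium with Mo-starved cells for an hour, centrifuge, filter and store it in polypropylene.
3. Passage at least three times with ammonium and no added Mo. Wash, then derepress at OD600 0.3 for about eight hours.
4. Pilot with standards spanning 180 ppm ethylene and 1 ppm ethane, including for the double mutant. This assumes roughly 2 nmol/min/mL at OD600 1.
5. Inject 50 µL for ethylene and 500 µL for ethane, using Porapak N at 60°C. Make sure 0.3% ethane is detectable.
6. Verify the deletions by PCR, and blot for NifDK, VnfK and VnfG.
7. Check by ICP-MS that cellular Mo is below 0.7 pmol/mL at OD600 1, enough for only about 0.14 nmol ethylene/min/mL.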